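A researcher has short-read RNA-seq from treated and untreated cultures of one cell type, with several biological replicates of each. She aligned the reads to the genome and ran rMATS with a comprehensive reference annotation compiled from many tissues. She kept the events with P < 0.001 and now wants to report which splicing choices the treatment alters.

**Question 1. Does her strict cutoff establish that the listed events exist?**

No. rMATS builds event templates from the annotation, and hers probably includes many isoforms these cells never make. Such isoforms create extra comparisons and can substantially lengthen the significant list from the same reads. The likely explanation, still untested, is that an absent isoform shares exons or junctions with expressed ones and borrows their changing counts. The P value tests whether counts change, so a nonexistent event can pass even a strict cutoff.

**Question 2. How should she check the list?**

First, she should rerun rMATS on the same alignments with an annotation restricted to isoforms supported in either condition. Realigning at this stage would mix in the annotation's effects on mapping.

Second, she should match events by coordinates, allowing the two paths to swap labels, and flag calls unique to the broad annotation.

Third, and most importantly, she should verify each path separately. The whole path should fit a transcript shown to be present by long reads or independent tissue evidence. Failing that, every defining junction needs split reads. A cassette exon requires the skipping junction and both inclusion junctions, because summed inclusion counts can hide an empty one. Pooling conditions for this check preserves genuine switches.

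Finally, she should report unsupported calls divided by all significant calls for each annotation, see how this fraction changes with the minimum read count, and confirm important events by RT-PCR.

**Question 3. Could she simply delete every flagged call?**

That would lose real findings, since a broader annotation adds true events as well as false ones. Aggressive pruning has the same cost. She should keep flagged calls whose two paths are supported. These checks have not been validated as a filter, and the size of the problem must be measured in her own data.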